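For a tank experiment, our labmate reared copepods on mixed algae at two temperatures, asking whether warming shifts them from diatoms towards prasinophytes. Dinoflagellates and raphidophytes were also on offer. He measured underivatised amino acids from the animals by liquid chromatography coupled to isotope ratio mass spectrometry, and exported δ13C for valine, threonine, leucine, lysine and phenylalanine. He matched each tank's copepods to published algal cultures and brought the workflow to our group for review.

Most people would begin by tallying diatom and prasinophyte labels at each temperature. Those tallies could miss a real shift, because his export leaves out isoleucine. Without it, these two algae can occupy nearly the same region of isotope space, whichever instrument supplies the numbers. Lysine can usually be spared from the six-acid panel, but having it does not make up for isoleucine.

He should first reopen the chromatograms to see whether isoleucine is cleanly resolved, and confirm with standards that his values are comparable with the library's.

Next, he should test the cultures both with and without isoleucine. For each panel, he should calculate δ13C minus the sample's panel mean, discard one redundant column, and cross-validate a linear discriminant classifier. The deciding figure is confusion between diatoms and prasinophytes. Since the warning derives from one culture collection, testing his own feed strains is worthwhile too.

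If the pair blurs, pooling would defeat his experiment. He should recover or remeasure isoleucine, or else compare each centred amino acid between temperatures without naming the alga responsible.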